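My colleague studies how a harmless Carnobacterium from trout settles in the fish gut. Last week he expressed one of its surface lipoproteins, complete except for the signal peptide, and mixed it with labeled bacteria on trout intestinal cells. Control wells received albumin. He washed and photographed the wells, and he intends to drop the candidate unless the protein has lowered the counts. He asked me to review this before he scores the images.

Each count reflects bacteria displaced by the added protein and any that it tethers by gripping both bacterium and cell. Tethering can multiply attachment tenfold, so his rule could discard a real adhesin. He should measure binding to bacteria and trout cells separately by flow cytometry. If both bind, he should express the ligand-binding domain alone and verify that only cell binding survives. Then he should repeat the assay with domain, whole protein and albumin in parallel. Counts below albumin with the domain, and above it with the whole protein, support keeping the candidate.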